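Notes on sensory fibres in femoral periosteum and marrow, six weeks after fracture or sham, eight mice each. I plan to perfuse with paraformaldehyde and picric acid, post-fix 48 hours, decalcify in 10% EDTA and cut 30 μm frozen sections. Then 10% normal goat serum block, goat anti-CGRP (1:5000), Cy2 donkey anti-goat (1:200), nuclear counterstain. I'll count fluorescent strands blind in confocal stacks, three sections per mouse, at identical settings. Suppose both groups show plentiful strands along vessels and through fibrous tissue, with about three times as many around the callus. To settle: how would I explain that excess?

I want the count to represent CGRP in axons, so I'll follow the signal from there. Fixation holds the peptide, EDTA is gentle on it, and the goat primary should find it. But by then I have flooded the section with goat serum. At 10%, that supplies roughly 1 mg/ml of goat IgG, hundreds to thousands of times more than my primary. Most washes out, but some stays on collagen, vessel walls and Fc-bearing cells. My donkey anti-goat cannot distinguish that IgG from anti-CGRP, so it labels both.

Could this reach my count? Uniform haze would mainly hide fine axons, but coated collagen bundles and small vessels look like strands. Callus is rich in both, so it could plausibly supply a threefold excess, which blinding and identical settings would preserve. Ordinary autofluorescence or stickiness is a smaller worry than this direct recognition of my block.

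So I couldn't explain the excess as sensory sprouting. Sprouting may well occur, but these counts would mix any real fibres with labelled matrix and vessels. I'll block with normal donkey serum and stain fresh sections, including no-primary callus and sham controls, and confirm thin, beaded fibres with a non-goat PGP9.5 antibody. Only an excess surviving that would support increased CGRP innervation.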